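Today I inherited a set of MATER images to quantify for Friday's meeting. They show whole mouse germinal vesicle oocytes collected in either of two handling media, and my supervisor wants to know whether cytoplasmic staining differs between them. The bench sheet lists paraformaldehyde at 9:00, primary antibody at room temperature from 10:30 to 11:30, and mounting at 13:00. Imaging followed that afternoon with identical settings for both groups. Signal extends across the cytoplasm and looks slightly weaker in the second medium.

Whole-mount images of lattice proteins can depend on the time between paraformaldehyde fixation and the end of primary staining. A night in antibody, or even in buffer beforehand, can dim the interior and leave a misleading ring. Labs have had mixed results on this, so I would compare held and fresh cells before ever adopting an overnight schedule.

These oocytes, however, were through a one-hour primary before lunch. The delay that causes the trouble never occurred, and I can measure the images as I normally would, without restaining.

I will hide the group labels, check for saturation, and take the equatorial plane of each cell. Then I will outline the cytoplasm, remove the nucleus from the selection, and record mean intensity minus background. I will average cells by mouse and medium so that I do not count siblings as independent replicates.

On Friday I will show the difference between media with its confidence interval. If the weaker signal holds up, I will report it as lower cytoplasmic MATER staining.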